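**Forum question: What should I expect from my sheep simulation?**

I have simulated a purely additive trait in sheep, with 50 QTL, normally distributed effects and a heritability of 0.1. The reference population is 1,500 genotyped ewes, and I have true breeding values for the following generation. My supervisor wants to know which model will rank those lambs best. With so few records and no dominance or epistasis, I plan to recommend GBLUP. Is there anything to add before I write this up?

**Best answer**

Your simulator draws an effect a for each locus, which then contributes 2p(1−p)a² to the variance at allele frequency p. With normal effects and U-shaped frequencies, a handful of your 50 loci carry much of the total. GBLUP assigns every marker the same prior variance, whereas trees can concentrate near those loci. That is probably why a tuned random forest can win here. Having just 1,500 records and a heritability of 0.1 actually favours it.

Test this before recommending anything:

1. Simulate nested sets of 50, 100 and 5,000 QTL, crossed with reference size and heritability.
2. Tune on a spare replicate, then fit both models to the same 20 others.
3. Correlate the lambs' predictions with their true breeding values. For each scenario, report the mean forest-minus-GBLUP difference and its standard error.

Expect a modest lead at 50 QTL that may be gone by 100, because the forest deteriorates as loci are added while GBLUP hardly moves. That boundary rests on limited simulation evidence, so your linkage disequilibrium could shift it.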